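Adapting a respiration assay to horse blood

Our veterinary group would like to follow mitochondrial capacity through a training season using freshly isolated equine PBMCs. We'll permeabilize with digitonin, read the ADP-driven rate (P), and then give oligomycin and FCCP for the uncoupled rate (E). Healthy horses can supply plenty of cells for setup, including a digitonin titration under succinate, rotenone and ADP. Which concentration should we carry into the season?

You'll need side-by-side full assays to tell. With fresh human PBMCs, that titration goes up and comes back down, and what little evidence exists indicates that the highest point uses too much digitonin. Overdosed human cells show E below P, heavily overdosed ones lose both, and underdosed ones show P below E. Check whether horses behave similarly before borrowing any human dose.

Take a candidate from your titration and run it against a lower dose on one animal's cells. Start with digitonin, pyruvate and malate, and wait around 15 minutes. Obtain P with ADP, glutamate and succinate, and E with oligomycin followed by FCCP increments.

If the lower dose rescues E or both rates, use less. If P falls well short, test more. When no dose lifts a low E, try oligomycin at or below 50 nM and check for excess FCCP.

Repeat in other horses, treating a ratio under 0.8 in either direction as a prompt to retest, since equine P and E might truly differ. Carry forward the concentration at which both are high and closest together.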